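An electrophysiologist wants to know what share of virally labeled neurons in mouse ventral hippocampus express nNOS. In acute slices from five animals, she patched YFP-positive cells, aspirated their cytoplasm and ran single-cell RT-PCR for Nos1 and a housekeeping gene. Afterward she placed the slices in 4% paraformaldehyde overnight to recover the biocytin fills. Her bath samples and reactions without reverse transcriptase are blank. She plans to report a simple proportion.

Divide the number of Nos1-positive cells by the number of successfully harvested YFP cells, separately for each mouse.

This follows from how the observations arise. Each harvest samples one labeled neuron, and the housekeeping product shows whether usable RNA reached the tube. Discard harvests without that product, leaving n cells. Each remaining cell contributes one if Nos1 amplified and zero otherwise. If those values sum to k, their mean is k/n, and the percentage is 100 × k/n. Summarize the five percentages with their mean and spread.

Such a ratio can be badly depressed when nNOS is immunostained after 4% paraformaldehyde, which probably conceals the sites that antibodies bind. That situation calls for brief fixation at 1%. Here the cytoplasm was collected from living cells before any fixative touched the slice, so the overnight step cannot have affected k or n.

She can keep her protocol and report the proportion with detectable Nos1 transcript, with the usual qualification that single-cell PCR sometimes misses scarce messages.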